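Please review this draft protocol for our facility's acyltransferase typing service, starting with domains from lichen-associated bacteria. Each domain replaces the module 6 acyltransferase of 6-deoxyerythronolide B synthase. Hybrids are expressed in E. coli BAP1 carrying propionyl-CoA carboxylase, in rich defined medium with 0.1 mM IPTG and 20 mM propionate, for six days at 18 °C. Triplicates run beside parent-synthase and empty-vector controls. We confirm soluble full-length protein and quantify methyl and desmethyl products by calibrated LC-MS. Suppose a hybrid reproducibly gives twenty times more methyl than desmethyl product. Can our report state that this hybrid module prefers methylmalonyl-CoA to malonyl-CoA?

The product ratio reflects both the module's selectivity and the supply of each extender. For two competing substrates, it is approximately the ratio of their specificity constants multiplied by the ratio of their concentrations. To read twentyfold more methyl product as a preference, you need to know something about that second factor.

Several other concerns are already covered. Calibrated LC-MS deals with unequal detector response, the empty vector with host background, and triplicates with culture variation. Confirming soluble full-length protein makes a gross expression artefact unlikely. Other domains in module 6 may process the two extenders differently, but your claim concerns the whole hybrid module, so it tolerates that.

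Substrate supply is not covered. BAP1 is engineered to convert propionate to propionyl-CoA without catabolizing it by the usual route, and you are feeding 20 mM propionate while expressing the carboxylase that turns it into methylmalonyl-CoA. Malonyl-CoA remains a small, tightly regulated pool drawn on by fatty acid synthesis. I don't know the ratio in your cultures, and it probably shifts over six days, but a large methylmalonyl-CoA excess is plausible. At twentyfold excess, a completely indiscriminate module would give your result. At fortyfold, so would one that favours malonyl-CoA twofold.

The parent synthase cannot resolve this, because its native acyltransferase is strongly selective and should give methyl product across a wide range of pool ratios. Replication would simply reproduce the same bias.

There is therefore a real risk of typing a promiscuous module as methylmalonyl-selective, and the report should not state a preference on these data. Say that the hybrid accepts methylmalonyl-CoA and gives a 20:1 methyl-to-desmethyl ratio in a host engineered to supply that extender. Reserve "prefers" for hybrids tested in vitro with both extenders competing at known concentrations.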